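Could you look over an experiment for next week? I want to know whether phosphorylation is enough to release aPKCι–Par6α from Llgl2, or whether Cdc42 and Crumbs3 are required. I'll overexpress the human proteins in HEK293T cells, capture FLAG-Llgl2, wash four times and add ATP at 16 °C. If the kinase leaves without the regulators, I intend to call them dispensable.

Expect most of it to leave within minutes, but that won't justify your conclusion. Once this complex has been loaded with ADP, it needs both ATP and the regulator pair for efficient release. My best guess is that isolation strips out ADP, whose slow exit is what the pair accelerates.

1. Treat the washed beads with 10 μM ADP and 10 mM MgCl₂ before they see ATP. This is the change that matters most.
2. Divide them among buffer, 100 μM ATP, regulators, and ATP plus regulators. For regulators, use 1.4 μM Cdc42 Q61L, 100 μM GTPγS and 100 μM Crumbs3 C-terminal peptide.
3. Blot for retained kinase after 2.5 and 15 minutes at 16 °C.
4. From the same preparation, run mock-loaded beads and beads given ADP alongside ATP, with final concentrations matching the preloaded reaction. If simultaneous addition works just as well, suspect simple competition.

If preloaded beads empty only with ATP plus regulators, conclude that efficient release requires the pair under these conditions, and confine the claim to your tagged complex on beads.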